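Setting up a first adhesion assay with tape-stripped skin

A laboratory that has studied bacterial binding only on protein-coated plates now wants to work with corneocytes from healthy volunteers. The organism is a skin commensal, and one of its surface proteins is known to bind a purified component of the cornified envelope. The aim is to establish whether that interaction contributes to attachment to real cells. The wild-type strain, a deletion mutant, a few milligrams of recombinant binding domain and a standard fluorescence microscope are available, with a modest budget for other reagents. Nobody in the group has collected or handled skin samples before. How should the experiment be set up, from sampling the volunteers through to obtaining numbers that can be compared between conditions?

Run the assay directly on tape strips and count bacteria per corneocyte area. Obtain ethical approval and consent, pilot on two volunteers, then recruit about six. Sample inner forearm skin left free of moisturiser for 24 hours. Press on D-Squame discs for ten seconds, discard the first two, and distribute subsequent strips evenly between conditions, since depth affects binding.

Mount the discs cell side up in wells and block with 1% BSA. Label washed bacteria with CFSE, adjust to an OD600 near 0.5, and cover each disc for 45 to 60 minutes at 32°C in a humid box. Wash three times identically, fix in 4% formaldehyde and mount. Use the pilot to find a countable, nonsaturating dose, and switch to a red dye if autofluorescence interferes.

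Compare wild type, mutant, and wild type on discs pretreated with binding domain (about 1 and 10 µM, kept present) or an irrelevant protein. Include a disc without bacteria, and add a complemented mutant when possible. If the adhesin or its relatives promote aggregation, also block with a different protein that binds the same ligand, because a self-associating domain may bridge bacteria to corneocytes and hide inhibition.

Photograph ten fields on duplicate coded discs, choosing them in brightfield. In Fiji, count only within corneocyte outlines, because bacteria also stick to adhesive, and record the fraction in clumps. Average by donor and use paired comparisons, with donors as the replicates. Reduced mutant binding plus specific blocking would support a role for the interaction. Unchanged counts with new clumps after pretreatment would not rule it out.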